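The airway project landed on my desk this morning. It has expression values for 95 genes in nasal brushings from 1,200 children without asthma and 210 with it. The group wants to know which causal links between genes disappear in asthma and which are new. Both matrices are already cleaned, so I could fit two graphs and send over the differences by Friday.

That would label weak shared links as lost, simply because 210 children reveal less than 1,200. Cutting down the controls throughout would usually cost me more signal than it removes bias, so I'll choose by direction. For lost links, I'll bootstrap both groups at full size and rank by control edge frequency minus asthma frequency. For new links, I'll take the asthma bootstrap frequency and subtract the frequency across repeated draws of 210 controls without replacement. That preserves power in asthma and generally ranks at least as well by AUROC. Some false losses may remain.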